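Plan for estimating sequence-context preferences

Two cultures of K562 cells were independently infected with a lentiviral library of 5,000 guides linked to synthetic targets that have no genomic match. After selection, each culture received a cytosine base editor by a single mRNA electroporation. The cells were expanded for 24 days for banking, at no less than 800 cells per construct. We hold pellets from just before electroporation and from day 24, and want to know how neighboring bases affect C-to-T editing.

The standard analysis takes the edited fraction from the final harvest. That can mislead when dividing cells express a cytosine editor constitutively, because cells with little activity may gradually take over. Editing and replicate agreement can then fall from about three weeks despite high coverage, and one would instead confirm a stable period near days 10–17 and pool its reads.

Here the editor was supplied once, as mRNA. The message and protein are lost within days, so there is no continuing editor burden to select against during expansion. Edits in the synthetic targets should not affect growth either. We will therefore use the day 24 pellets as an ordinary endpoint, without a time course.

1. We will amplify and sequence the targets from both final pellets, using enough genomic DNA to preserve library coverage. The pellets taken before electroporation will be processed alongside them to flag synthesis errors and background C-to-T calls.
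2. Guides will be retained if they have at least 100 reads in every sample being compared.
3. For each culture, guide and cytosine, we will divide edited reads by total reads. Mean editing at protospacer positions 4–8 will summarize overall activity.
4. The two cultures will be compared by correlation at each position and by mean squared difference, since well-correlated values can still differ in size. A consistent offset would prompt a check of electroporation efficiency. If the cultures agree, their counts will be merged.
5. Lentiviral recombination can uncouple guides from targets however the editor is delivered. We will sequence the two together in the early pellets and calculate efficiency for each guide as edited reads / (total reads × correctly paired fraction).
6. Corrected efficiencies will be grouped by protospacer position and by the bases on either side of the cytosine.

The report will present these values as the context preferences of a single dose of editor, with each culture's estimate shown beside the merged value.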